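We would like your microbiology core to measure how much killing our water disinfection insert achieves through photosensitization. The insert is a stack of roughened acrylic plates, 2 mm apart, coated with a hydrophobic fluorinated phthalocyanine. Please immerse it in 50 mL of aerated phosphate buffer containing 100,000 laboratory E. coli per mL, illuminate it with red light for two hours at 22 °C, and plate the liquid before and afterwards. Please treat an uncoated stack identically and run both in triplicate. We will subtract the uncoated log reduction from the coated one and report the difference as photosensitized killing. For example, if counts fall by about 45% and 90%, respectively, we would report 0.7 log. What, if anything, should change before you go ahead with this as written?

The example arithmetic holds: log(100/10) minus log(100/55) is 1.00 minus 0.26, or about 0.7. The question is whether that difference represents killing by light.

Red light alone, warming and starvation in buffer should affect both stacks similarly, so the uncoated control largely covers them. Oxygen is unlikely to run out in aerated buffer with so few cells. Singlet oxygen travels far less than 2 mm in water, but that limits performance without invalidating the measurement.

Attachment is harder to dismiss. Plating the liquid counts a living cell stuck to a plate as dead, and the subtraction corrects for this only if both stacks retain bacteria equally. A hydrophobic fluorinated coating changes the very surface that governs retention, and the rough, closely spaced plates offer ample area. If the coating captures more cells, the whole 0.7 log could appear without any killing. If it repels them or traps air, killing could be underestimated. Triplicates would reproduce either bias, and toxicity of the coating in darkness would also be credited to light.

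Comparing the coated stack with itself in darkness avoids assuming that the two surfaces behave alike. Even then, illumination might alter attachment, which only examining the plates would reveal.

The work should therefore go ahead with two additions. First, run both stack types in darkness, in triplicate at the same temperature, and report the light-minus-dark log reduction for the coated stack, less the same difference for the uncoated one. Second, recover attached cells from each stack in dim light with a mild surfactant wash shown to preserve viability, and count them alongside the liquid. The loss should be called killing only if total viable recovery falls in the light while dark recovery is good.

Some dark loss is likely, though its size cannot be predicted. Confidence is high that the original design cannot separate killing from removal.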